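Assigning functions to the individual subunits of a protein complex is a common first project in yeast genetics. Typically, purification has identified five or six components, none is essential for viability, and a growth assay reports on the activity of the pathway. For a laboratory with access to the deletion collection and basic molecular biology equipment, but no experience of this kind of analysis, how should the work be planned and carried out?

Compare the deletion mutants first for pathway activity, then for complex assembly.

1. Verify each deletion by PCR, and confirm phenotypes by plasmid complementation, since collection strains can carry secondary mutations.
2. Spot tenfold dilutions under permissive and selective conditions, alongside wild type and a known pathway mutant. Use growth curves for subtle differences.
3. Make double mutants by marker swapping, crossing and sporulation. No added defect suggests shared function, while synergy suggests redundancy.
4. Tag two subunits at their own loci, check that they still function, and immunoprecipitate from each deletion strain. Identify partners by blotting or mass spectrometry, checking inputs for degradation.

Losing a scaffold disrupts several associations, whereas losing a catalytic or targeting subunit often leaves an intact but inactive complex. Test those assignments with point mutations and localisation.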